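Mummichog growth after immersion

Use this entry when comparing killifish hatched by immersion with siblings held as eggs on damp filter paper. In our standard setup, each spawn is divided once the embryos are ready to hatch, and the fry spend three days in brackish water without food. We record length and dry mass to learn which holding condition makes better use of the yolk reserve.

Most people would compare final weights and credit any advantage to yolk. However, fry may eat things nobody added. Unfed tadpoles can have loaded guts and feces within two days. That evidence is scant and comes from frogs, so verify what these fish do.

1. Collect fish at the split and twice daily from both conditions, because a single endpoint cannot show when eating began.
2. Above all, examine and photograph every belly under magnification, dissecting if needed. Note yolk, foreign particles and feces individually. Unhatched siblings show how a gut looks without outside food.
3. Limit yolk conclusions to samples preceding ingestion, because tissue made from food remains after a gut is emptied. To extend this period, try rinsed fry, filtered water and frequent dish changes, then recheck.
4. Divide the increase in dry tissue by the decrease in dry yolk for each spawn and condition. Omit gut contents, which would distort either weight.
5. If fry become larger only after ingestion begins, or guts cannot be checked, name both yolk use and feeding as candidates, because size cannot separate them.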